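Calcofluor plates are meant to identify yeast whose wall chitin has been restored, since the dye inhibits their growth. On rich medium, a moderate dose catches strong restoration but can miss partial restoration, while a high dose can inhibit unrelated mutants. In general, conditions must be judged on the weakest true positive and on a true negative.

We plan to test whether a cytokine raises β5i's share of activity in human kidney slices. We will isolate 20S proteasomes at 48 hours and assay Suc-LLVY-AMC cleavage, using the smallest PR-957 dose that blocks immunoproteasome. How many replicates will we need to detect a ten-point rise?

Before counting replicates, notice that a single strong responder defines the test, so weaker ones may be undercounted every time.

- Strongly restored yeast match immunoproteasome.
- Partly restored yeast match a less sensitive β5i-containing subtype.
- Unrelated mutants match standard proteasome, inhibited at excessive doses.

Some β5i would be scored as standard, and a mere shift towards immunoproteasome could mimic a rise. Replication cannot remove that bias.

Limited evidence identifies β1–β2–β5i as the subtype needing extra PR-957. Titrate this intermediate and standard proteasome from 10 nM to 10 µM, and adopt a dose that fully blocks only the former. Then run a pilot at that dose, and calculate replicate numbers from its variation between donors.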